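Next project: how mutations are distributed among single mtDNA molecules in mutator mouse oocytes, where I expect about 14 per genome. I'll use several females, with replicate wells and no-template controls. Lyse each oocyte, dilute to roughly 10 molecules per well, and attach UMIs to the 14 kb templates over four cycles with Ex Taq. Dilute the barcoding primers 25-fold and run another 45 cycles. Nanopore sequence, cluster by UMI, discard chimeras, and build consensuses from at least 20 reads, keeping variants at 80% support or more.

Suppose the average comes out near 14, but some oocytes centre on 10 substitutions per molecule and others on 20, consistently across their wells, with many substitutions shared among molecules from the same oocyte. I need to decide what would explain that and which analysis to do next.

First, could errors surviving the consensus produce this? Random nanopore errors and late PCR errors will almost never reach 80% of 20 reads. Errors made during barcoding can, because the whole UMI family inherits them. At roughly 1–3 errors per 100,000 bases, Ex Taq adds about 0.1–0.4 per 14 kb copy, so a few rounds contribute around one per molecule or fewer. That is small against 14, and it should be similar in every oocyte. Systematic nanopore miscalls would likewise recur across oocytes. Neither gives a reproducible gap of ten substitutions or variants shared specifically within one cell.

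Sharing points to common ancestry. One template can acquire several UMIs, but molecules in different wells came from different templates, so I'll score sharing across wells. The germline bottleneck leaves each oocyte descended from a limited set of mtDNA molecules. If those founders happen to carry many or few mutations, their descendants inherit that load and then add their own.

I'll build a haplotype tree for each oocyte and split each molecule's count into shared and private substitutions. Then I'll compare oocytes within and between females, treating oocytes as replicates nested within mothers. Founder effects predict that the gap lies mainly on shared branches, whereas an excess of private substitutions would suggest more mutation after the lineages expanded.

The best explanation is clonal expansion of differently loaded founders, and the next analysis is haplotype reconstruction with the shared versus private comparison.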